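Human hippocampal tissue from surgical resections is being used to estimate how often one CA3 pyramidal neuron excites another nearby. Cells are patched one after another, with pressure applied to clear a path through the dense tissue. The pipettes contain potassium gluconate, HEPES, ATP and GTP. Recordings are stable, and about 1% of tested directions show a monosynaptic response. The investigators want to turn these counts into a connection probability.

The telling detail is that nucleotides are being blown onto the tissue before any synapse is tested. To be counted, a connection must exist in the slice, keep transmitting after the approach, and exceed the noise. Call these successive probabilities p, s and d. The expected detection rate is then

r = connections / tested directions = p × s × d.

Good recordings raise d but reveal nothing about s. If spilled ATP and GTP lower s, the result looks exactly like sparse wiring or cut axons.

To separate the terms, change only the solution. Interleave standard and ATP/GTP-free internals in separate slices, matching donor, subregion, temperature and cell spacing, and monitor rundown. With p and d alike in both conditions, they cancel:

r(free) / r(standard) = s(free) / s(standard).

A ratio clearly above one, with intervals clustered by donor, indicates masking. Separating 1% from 4%, the rough gap possible in rat CA3, takes about 500 directions per condition.

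The rat evidence is slender and the spill mechanism unproven, so measure this ratio in human tissue instead of borrowing it. Without it, report r as a detection rate and name the internal.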